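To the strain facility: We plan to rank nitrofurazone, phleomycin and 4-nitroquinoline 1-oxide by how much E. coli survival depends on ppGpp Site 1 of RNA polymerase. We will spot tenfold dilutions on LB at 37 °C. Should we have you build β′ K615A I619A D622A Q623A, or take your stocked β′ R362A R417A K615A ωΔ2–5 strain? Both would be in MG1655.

Your ranking treats a slightly altered protein as having lost a function entirely. Small changes often leave some activity, and a responsive system can do a lot with it. Plant cells carrying an inducible gene for a growth hormone, for instance, can leak enough to form extra callus tissue before any inducer is added.

Our stocked allele could give you a similarly raised baseline. Designed from low-resolution structures, it mainly removes phosphate contacts and leaves most of the guanine pocket. Its damage sensitivity is mild, probably because ppGpp still binds, so all three agents could seem nearly independent of the site.

Have us build K615A I619A D622A Q623A with ω intact. This removes base recognition and brings sensitivity close to that of cells without ppGpp. Spot it beside wild-type and ppGpp-null cells at several doses. Before calling any dependence weak, confirm that purified mutant elongation complexes have lost binding to 0.1 µM radiolabeled ppGpp, with wild type as the positive control.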